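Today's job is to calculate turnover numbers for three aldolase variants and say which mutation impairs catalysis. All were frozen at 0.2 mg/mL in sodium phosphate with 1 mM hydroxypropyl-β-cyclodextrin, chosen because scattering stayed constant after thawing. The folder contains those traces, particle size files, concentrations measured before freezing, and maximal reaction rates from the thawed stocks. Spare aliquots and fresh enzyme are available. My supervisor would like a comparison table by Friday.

Dividing these rates by the pre-freeze concentrations could make a freeze-sensitive variant look like a poor catalyst. Turnover number is Vmax divided by active-site concentration, and I do not know that denominator. Freezing damage precedes the first reading, and the biggest particles dominate scattering. If they simply stopped enlarging, I would see a constant signal with almost no enzyme left dissolved. Small amounts of cyclodextrin do benefit some proteins, so I cannot infer failure from the dose either.

1. Recovery matters most. I will ultracentrifuge a thawed aliquot of each variant, since a benchtop spin may leave aggregates behind. The fraction lost is 1 − A/A₀, with A the supernatant's protein absorbance and A₀ that of matched, never-frozen enzyme.

2. I will open the earliest size distributions. Particles sitting near a micron would show that aggregation had already occurred. Number-weighted plots cannot reassure me, because small particles dominate them even after heavy precipitation.

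3. If there is loss, I will freeze each variant without additive and with cyclodextrin from 0.1 to about 100 mM, alongside sorbitol and trehalose series reaching a few hundred millimolar. I will choose a condition where the sedimented loss reaches zero. Doses may not transfer between proteins, so each variant gets checked.

4. I can summarize initial scattering rates with v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without additive, L is dose and h is steepness. The half-effect dose L₅₀ describes aggregate growth and may rank additives differently from recovery, so it will not decide the storage buffer.

5. I will examine the soluble material by sedimentation velocity for the native oligomer and by circular dichroism for folding.

6. I will repeat the assays on supernatants of measured concentration and compare them with never-frozen enzyme, since none of the earlier checks establishes activity. If they disagree, Friday's table will use the fresh enzyme values.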